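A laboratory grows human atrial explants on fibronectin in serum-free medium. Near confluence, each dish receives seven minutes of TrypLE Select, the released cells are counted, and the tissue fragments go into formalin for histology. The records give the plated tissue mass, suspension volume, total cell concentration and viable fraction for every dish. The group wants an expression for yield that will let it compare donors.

Divide the viable cells collected by the tissue mass plated. A suspension of volume V and concentration C contains CV cells, of which a fraction f are alive, so mass m gives a yield of Y = fCV/m.

Fresh fibronectin matters when explants must produce another crop without serum, because TrypLE can leave the surface too poorly adhesive for new outgrowth. Here the fragments go into formalin, and every counted cell grew before the enzyme touched the coating. No recoating or correction is needed, so compare donors using Y.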